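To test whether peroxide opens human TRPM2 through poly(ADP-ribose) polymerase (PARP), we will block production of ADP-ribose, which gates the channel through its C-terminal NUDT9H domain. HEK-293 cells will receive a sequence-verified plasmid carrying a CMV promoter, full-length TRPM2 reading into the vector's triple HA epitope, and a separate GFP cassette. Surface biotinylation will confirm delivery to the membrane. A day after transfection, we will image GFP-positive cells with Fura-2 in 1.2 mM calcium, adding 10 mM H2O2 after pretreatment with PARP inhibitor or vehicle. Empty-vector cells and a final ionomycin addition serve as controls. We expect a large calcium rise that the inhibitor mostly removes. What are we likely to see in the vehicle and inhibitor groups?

The pathway itself is reasonable, since peroxide damages DNA and HEK-293 cells have the PARP and glycohydrolase needed to generate ADP-ribose. There is enough external calcium for influx, and GFP is a separate protein, so it shouldn't obstruct the channel. But 10 mM peroxide can also impair calcium pumps and release stores, so some slow rise could occur without TRPM2. Your empty-vector cells will show that.

Then there's the HA tag. It is there for detection, but if TRPM2 reads into it, roughly thirty extra residues are attached directly to the end of NUDT9H. That domain has to bind ADP-ribose, change shape and transmit the movement through close contacts with the rest of the channel. All four subunits will carry the extension, so I can't treat it as a harmless addition to a spare tail. It could well disable gating.

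Would anything in the plan rule that out? Sequencing confirms the intended fusion, GFP confirms transfection, and ionomycin confirms that Fura-2 responds. Biotinylation shows that the protein reaches the surface, but a channel that cannot open can still traffic normally. None of these shows that it responds to ADP-ribose, and if it doesn't, blocking PARP has no channel signal to remove.

So although this fusion's function is unmeasured, my expectation is little TRPM2-dependent rise in either group. Vehicle and inhibitor traces would both resemble empty vector, perhaps drifting upward before a clear ionomycin response, and that would say nothing against PARP's involvement. I'd restore the native stop codon and run the inhibitor comparison with untagged TRPM2.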